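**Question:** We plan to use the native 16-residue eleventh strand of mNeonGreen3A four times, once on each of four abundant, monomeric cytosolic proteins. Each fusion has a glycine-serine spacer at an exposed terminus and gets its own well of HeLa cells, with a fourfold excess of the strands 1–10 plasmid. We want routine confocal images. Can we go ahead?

**Best answer:** Most people would ask whether the large fragment will run short, but your plasmid excess covers that.

Less obviously, you are reusing a sticky peptide, and molecules that gather into clusters can drop out of a measurement. In nuclear magnetic resonance, clumping can erase the signals from a protein's folded core. Tandem native mNeonGreen3A strands probably cluster too, giving little extra light, which is why arrays call for trimmed tails and a screen of aspartate-ended variants.

That problem requires several strands held together. Each of your proteins carries just one and doesn't oligomerise, so there is no neighbouring repeat to stick to. Singly, this strand is nearly as bright as the intact protein. Keep all 16 residues and image as planned.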